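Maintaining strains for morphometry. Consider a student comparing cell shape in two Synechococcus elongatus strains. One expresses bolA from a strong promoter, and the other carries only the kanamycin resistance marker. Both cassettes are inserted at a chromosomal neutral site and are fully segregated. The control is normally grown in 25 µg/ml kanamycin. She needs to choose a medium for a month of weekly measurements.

Grow both strains at the usual 25 µg/ml. Cutting the dose to about a tenth can be necessary when a harmful protein is strongly expressed from a replicating plasmid, where heavy selection is thought to favor extra copies and cause lysis, sometimes only after several subcultures. Here the gene already occupies the same site in every chromosome copy, so there is no plasmid copy number for kanamycin to drive upward. A downward titration is unnecessary. The student should subculture on her normal schedule, confirm expression by immunoblot and measure the cells.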